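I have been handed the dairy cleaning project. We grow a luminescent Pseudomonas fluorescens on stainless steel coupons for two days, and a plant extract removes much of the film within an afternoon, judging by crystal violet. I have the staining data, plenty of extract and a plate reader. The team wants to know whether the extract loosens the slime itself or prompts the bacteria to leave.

Lost stain looks the same whether cells leave or their matrix dissolves. I therefore need a film that is attached but reversibly inactive. Sodium azide can provide that, but a preservative dose could leave cells responsive and make the extract look like a matrix solvent. Established Salmonella films in dilute broth need about 6% (w/v) for 2 hours. That figure has narrow support, so I must find my own for Pseudomonas on steel.

I will expose grown films to 0.5–10% azide beside untreated coupons, reading light every 15 minutes. I want the mildest exposure that holds background throughout the assay. After that pretreatment, I will compare extract with vehicle, both under continued azide and after washout, dividing each blank-corrected stain reading by its matched vehicle value. Azide alone must leave biomass intact.

If removal stops and then returns after washout, it probably needs active cells. Removal from dark films suggests direct action, while no removal in either condition settles nothing. These amounts can be lethal, so I will weigh in the hood and rinse before any acidic step.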